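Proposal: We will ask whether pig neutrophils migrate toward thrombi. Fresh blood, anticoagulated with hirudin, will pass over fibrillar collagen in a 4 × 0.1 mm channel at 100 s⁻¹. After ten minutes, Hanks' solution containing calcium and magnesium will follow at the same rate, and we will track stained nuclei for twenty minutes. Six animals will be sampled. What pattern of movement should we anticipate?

Review: Many readers will ask whether the integrins have enough divalent cations, but hirudin chelates none and your solution supplies both.

My concern is that the target is made under one condition and the response to it is measured under another. This assumes that attraction belongs to the finished object. If it comes from the making of the object, it lasts only while raw material arrives, and a moving fluid soon sweeps away what remains.

The raw material here is platelets. As they join a thrombus they probably release attractants, forming a plume that neutrophils climb, although the attractant hasn't been identified. With human blood, replacing the perfusate with buffer leaves cells slower and without their upstream preference, and the cations don't prevent this. I can't promise the same in pigs, but I would anticipate sluggish, aimless tracks, which could be mistaken for a species difference.

Please make uninterrupted whole-blood perfusion the main condition, so that thrombi grow throughout the recording. Pausing the pump is no alternative, since that also removes the human response. At 100 s⁻¹ you need 40 µL/min, or 1.2 mL plus dead volume for the half hour. Put the nuclear stain in the blood and film the last twenty minutes. Retain the Hanks' step in a separate channel for each animal. If my suspicion is right, that channel should serve as a negative control, with upstream crawling confined to the one that still receives blood.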